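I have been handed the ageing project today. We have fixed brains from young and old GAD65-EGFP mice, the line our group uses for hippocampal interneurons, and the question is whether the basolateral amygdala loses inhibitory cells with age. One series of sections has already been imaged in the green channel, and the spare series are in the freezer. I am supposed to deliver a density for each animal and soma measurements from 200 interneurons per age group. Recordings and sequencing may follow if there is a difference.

Before counting, I need to know what green means in this nucleus. The line earned its reputation in cortex and hippocampus, but in the basolateral amygdala roughly a third of its fluorescent cells appear to be principal neurons. A decline in green density could come from either class.

My first job is therefore to thaw spare sections from several mice of each age and stain for CaMKII alongside interneuron markers. The excitatory marker is essential, because without it I would file principal neurons as interneurons of unknown subtype. For each group I will calculate p, the number of CaMKII-positive green cells divided by all green cells examined. The one-third figure is thinly supported and depends on a single antibody, so I also want Slc17a7 and Gad1 in situ hybridization.

Next comes the workload. Getting N interneurons takes at least N/(1 − p) green cells. Until I have p, I will use 1.5N, which means examining at least 300 per group, and more if many remain ambiguous.

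I will score each cell as a confirmed interneuron, a principal neuron or unresolved, and report three densities. A size cutoff would be tempting, but it would throw away large CCK basket cells and bias the very soma measurements I owe.

If we go on to record, every cell gets filled. Dense spines on pyramidal-like dendrites with CaMKII staining will indicate a principal neuron, and sparse spines with VGAT-positive boutons an interneuron. If we sequence, I will separate the classes by Slc17a7 versus Gad1, Gad2 and Slc32a1, expecting plenty of excitatory cells even from a clean sort.

Finally, I will compare the excitatory share in each dataset with my initial staining. A share near zero should send me back to my scoring and sampling. I will also test the age effect with and without the unresolved cells, since some may simply have stained poorly.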